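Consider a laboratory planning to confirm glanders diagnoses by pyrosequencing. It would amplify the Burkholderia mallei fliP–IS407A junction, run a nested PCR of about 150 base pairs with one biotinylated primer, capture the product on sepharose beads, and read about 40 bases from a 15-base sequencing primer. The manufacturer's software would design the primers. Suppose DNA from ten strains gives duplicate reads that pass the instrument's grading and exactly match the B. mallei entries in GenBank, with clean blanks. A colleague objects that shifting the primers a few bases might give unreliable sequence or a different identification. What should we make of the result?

We should accept the result: the assay has correctly read the expected B. mallei sequence from all ten strains, and the colleague's objection gives us no reason to doubt it.

The reason lies in what the primers do. They determine which stretch is copied and where reading begins, while the template determines which bases follow. In pyrosequencing, each incorporated nucleotide releases pyrophosphate, which is converted into a light signal. If we moved the sequencing primer a few bases, we would read a slightly shifted window of the same DNA, and the overlapping bases would be the same.

Position can affect how well a primer works. A different one might form a hairpin, prime at a second site or place an awkward run of identical bases within the read. The design software screens for such faults, and they normally reveal themselves as weak or mixed peaks and failed quality grades. For them to matter here, they would have to affect the primers that we actually used. Yet we have passing reads, agreement between duplicates and exact matches over about 40 bases in every strain. Faulty priming would not plausibly manufacture that sequence twenty times, and the clean blanks argue against carry-over from the nested PCR.

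Nor would a small shift be likely to change the identification. That rests on the insertion of IS407A into fliP, an arrangement characteristic of B. mallei, whereas its close relative B. pseudomallei has an intact fliP. Amplification across the junction tests for that arrangement, and the read verifies the product. A redesign that lost the junction would simply be a different and poorer assay.

Since the laboratory will always use the same defined primers, we need not test neighbouring positions. We can report all ten strains as confirmed for the B. mallei marker and keep the design as it is.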